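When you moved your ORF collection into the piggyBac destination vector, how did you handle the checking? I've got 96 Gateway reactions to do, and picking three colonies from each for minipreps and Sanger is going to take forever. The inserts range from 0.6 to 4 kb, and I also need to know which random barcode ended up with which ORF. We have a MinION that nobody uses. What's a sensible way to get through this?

I'd skip the individual minipreps and Sanger and sequence pooled clones on the MinION. A single long read covers both ORF and barcode, and the ORF itself tells you which well it came from. LR reactions rarely introduce mutations, so with verified entry clones you're mainly checking identity and deletions.

Pick two colonies per reaction into separate deep-well plates, A and B, grow them overnight in about 1 ml, and make glycerol stocks. Pool equal volumes from each plate and do one midiprep per pool. Keep A and B separate, so that each ORF occurs only once per pool and its barcode traces to one well. Split any nearly identical ORFs between pools too.

Linearize with an enzyme that cuts once in the backbone and rarely or never in your inserts, then use the native barcoding ligation kit, with one index per pool. The rapid barcoding kit is easier and needs no digest, though fewer reads will span both ORF and barcode. Aim for at least 50 to 100 spanning reads per clone, which a few hours should comfortably provide. Check the flow cell first, since old ones lose pores, and use R10.4.1 with super-accuracy basecalling.

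Align to your expected plasmids with minimap2, group the reads by ORF, and build a consensus for each, extracting the barcode by its constant flanks. Don't trust barcodes from single reads. Keep clones with an intact ORF and one clear barcode that differs from all the others by at least three bases. Use plate B where A fails, and save Sanger for stragglers and ambiguous homopolymers. Hold on to the agar plates for repicking.

If reviving the MinION is a nuisance, send the pools to a nanopore service and ask for raw reads, as their standard assembly expects one plasmid. Either way, keep the LR reactions separate, because pooling them favors short inserts.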